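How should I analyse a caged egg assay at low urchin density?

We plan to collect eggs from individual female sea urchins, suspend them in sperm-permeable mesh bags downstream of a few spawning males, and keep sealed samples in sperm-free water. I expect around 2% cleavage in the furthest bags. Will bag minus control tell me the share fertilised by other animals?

It will. That subtraction can mislead when eggs are enclosed with their parent's own sperm. Bundles of the hermaphroditic coral Platygyra daedalea, for instance, can self in mesh despite blank sealed controls, so a low count needs larval genotypes before it can be called outcrossing.

Your eggs come from females, which supply no sperm, so even 2% cannot be concealed selfing. The sealed samples cover accidental fertilisation before deployment. Score cleavage in each bag, subtract the matching control, and use that figure.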